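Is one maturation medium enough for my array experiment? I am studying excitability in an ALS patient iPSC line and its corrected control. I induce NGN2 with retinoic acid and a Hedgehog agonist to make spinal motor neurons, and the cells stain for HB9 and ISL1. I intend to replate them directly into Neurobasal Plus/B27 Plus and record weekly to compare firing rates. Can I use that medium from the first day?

Yes, you can. Early Plus is a concern when the goal is forebrain neurons. Just after NGN2 induction, cells are still sensitive to positional signals, and this medium can raise posterior genes such as HOXA1 while reducing the cortical marker TBR1. People who need forebrain cells therefore spend the first week in standard Neurobasal with retinoid-free B27 before changing over.

You are making spinal motor neurons, which are a posterior cell type, and you have already supplied retinoic acid to send them in that direction. There is no forebrain identity to preserve, so a week in a separate medium is unnecessary.

Go ahead and replate into Plus with your normal survival and motor neuron supplements. Seed the patient and corrected cells at equal density, feed them on the same schedule, and record at a consistent interval after feeding. Continue your routine HB9 and ISL1 staining for each batch, so that a difference in motor neuron yield is not mistaken for a difference in excitability. Then compare firing as planned.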